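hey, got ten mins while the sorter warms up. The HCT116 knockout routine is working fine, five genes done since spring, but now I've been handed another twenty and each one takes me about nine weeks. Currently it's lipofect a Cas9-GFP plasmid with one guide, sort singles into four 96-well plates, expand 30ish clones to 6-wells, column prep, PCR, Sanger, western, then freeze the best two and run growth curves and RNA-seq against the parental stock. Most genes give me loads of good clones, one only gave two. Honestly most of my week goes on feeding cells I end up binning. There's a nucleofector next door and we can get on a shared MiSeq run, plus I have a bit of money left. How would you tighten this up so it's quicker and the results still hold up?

The biggest saving is to genotype at the 96-well stage and expand only the winners. With RNP editing too, I'd expect about six weeks to frozen clones, running staggered batches of five genes.

1. Nucleofect Cas9 RNP with synthetic guides. Start with 200,000 cells, 40 pmol Cas9 and 100 pmol sgRNA per 20 µL, using the HCT116 program. Use two guides per gene in separate wells, targeting early shared exons, so you can distinguish off-target effects. This is where I'd spend the money.
2. Check the pools on day three by Sanger and ICE or TIDE. Above roughly 70% frameshifts, sort just one plate per guide. Replace poor guides now, and freeze the spare pool.
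3. Split colonies into duplicate 96-well plates at 10 to 14 days. Make crude lysates from one and run barcoded amplicons on the MiSeq, about 24 clones per gene. Freeze the other plate so you aren't feeding it while you wait. If the queue is long, Sanger the lysates.
4. Expand four to six clones with only frameshift alleles. Western them, test for mycoplasma, and keep three or four covering both guides. Favour two distinct indels, since an apparent homozygote can hide a large deletion or loss of heterozygosity along the chromosome arm.
5. Change your controls. Comparing clones with bulk parental stock confounds the knockout with clonal variation, which is substantial in mismatch-repair-deficient HCT116. Take three or four safe-harbour-edited clones through the same process, match passages, and include them in every growth assay and RNA-seq batch. Treat clones as your replicates, and recheck key hits from the first five genes against these controls.

The gene that gave only two clones could reflect a poor guide or a fitness cost. Resequence pools at day 14: low editing throughout means the guide, whereas falling frameshifts suggest selection, so survivors may have adapted. Before trusting those two or calling the gene dispensable, compare them with the parent and a control clone on a SNP array, since shared loss of heterozygosity could make them agree for the wrong reason. Check all twenty in DepMap before ordering, and use CRISPRi or a degron for essential ones.

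Where pools exceed about 85% knockout and the protein is gone, you could skip cloning for the first pass and phenotype both guide pools against control pools within two weeks.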